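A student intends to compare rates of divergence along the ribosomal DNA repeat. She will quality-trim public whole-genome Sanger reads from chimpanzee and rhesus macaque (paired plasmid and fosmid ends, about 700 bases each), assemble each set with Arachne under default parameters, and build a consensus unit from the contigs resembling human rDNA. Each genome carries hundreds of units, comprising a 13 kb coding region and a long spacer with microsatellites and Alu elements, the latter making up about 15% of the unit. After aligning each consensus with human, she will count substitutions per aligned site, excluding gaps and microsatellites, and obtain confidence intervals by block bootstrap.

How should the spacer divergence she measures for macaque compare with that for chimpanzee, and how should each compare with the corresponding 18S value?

Her number responds to mismatches between aligned consensus sequences, so I ask what besides evolution could produce or hide them. Alus from elsewhere in the genome could be assembled into the spacer. At 15% of the unit, they are roughly a fifth of the spacer, so wholesale replacement with copies 10% different would add about two percentage points. But a 700-base read usually spans a 300-base Alu and reaches flanking sequence, mate pairs anchor it, and true rDNA reads come from hundreds of copies. I would expect occasional contig breaks, with few wrong consensus bases. If the spacer were really as conserved as 18S, its non-Alu sequence would still show that.

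Could selecting by human similarity hide divergence? It could lose lineage-specific segments, but these have no human counterpart and would not count as aligned sites anyway. Losing the fastest-changing homologous stretches would trim the macaque value somewhat. To reverse the ranking it would have to erase a severalfold difference, which is implausible when most macaque sequence aligns readily with human.

I therefore expect macaque spacer divergence to be clearly greater than chimpanzee, by roughly three to six times, reflecting splits about 25 to 30 million and 6 to 7 million years ago. As rough estimates, I would expect a few percent for chimpanzee and around 7 to 15% for macaque. The strongly constrained 18S should differ by well under 1% in both, putting each spacer around tenfold or more above it, although so few 18S substitutions will make those ratios imprecise.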